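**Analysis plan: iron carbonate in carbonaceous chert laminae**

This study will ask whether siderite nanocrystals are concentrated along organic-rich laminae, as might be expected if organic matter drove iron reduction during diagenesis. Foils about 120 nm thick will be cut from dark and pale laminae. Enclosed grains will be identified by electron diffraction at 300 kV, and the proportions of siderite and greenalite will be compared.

Initial patterns will not be used for the counts, because reflections from quartz and double diffraction could be misassigned to inclusions. We will illuminate each area until its quartz spots fade. This reportedly leaves siderite and greenalite diffracting, but the evidence may cover only a single chert, so we will verify it in ours.

Host observations will be completed first. An expendable grain of each mineral, showing quartz spots and known spacings at low dose, will then be followed through timed patterns at fixed tilt and flux. The series will be repeated at gradually increased flux if quartz persists. A mineral passes if its own reflections survive the reduction of quartz to a halo, without changed or additional spacings. Loss of double-diffraction spots will be disregarded.

Siderite will be indexed against its known cell. Greenalite will require both the 7.2 Å basal spacing and the superlattice of about 23 Å, supported by X-ray spectroscopy of grains spanning additional foils about 70 nm thick.

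If either mineral fails, we will count foil-spanning grains by low-dose nanobeam diffraction. If both pass, all counts will come from the post-exposure patterns.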